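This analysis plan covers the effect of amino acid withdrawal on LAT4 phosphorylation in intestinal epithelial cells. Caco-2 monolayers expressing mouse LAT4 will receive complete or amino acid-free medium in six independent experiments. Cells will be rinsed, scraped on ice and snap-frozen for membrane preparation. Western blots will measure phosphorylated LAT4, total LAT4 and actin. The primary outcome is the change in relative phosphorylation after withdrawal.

Harvesting will proceed by scraping. Degradation of LAT4 is a concern when mucosa is scraped from an animal's intestine, where ruptured cells probably encounter mucus and luminal digestive proteases. These cultured monolayers have no gut contents or pancreatic secretions, so a slow EDTA isolation is unnecessary. Cold buffers will contain the usual protease and phosphatase inhibitors. For each sample, we will divide actin-normalized phospho-LAT4 by actin-normalized total LAT4. Log ratios will be compared by a paired t-test across experiments, and the effect will be reported as a fold change with its 95% confidence interval.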